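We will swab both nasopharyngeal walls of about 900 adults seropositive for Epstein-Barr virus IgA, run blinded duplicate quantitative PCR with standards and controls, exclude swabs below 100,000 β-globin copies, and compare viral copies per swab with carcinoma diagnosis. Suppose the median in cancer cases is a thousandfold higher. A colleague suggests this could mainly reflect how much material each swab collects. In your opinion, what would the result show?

The viral DNA on a swab comes from infected epithelial cells, occasional infected B cells and free virus in secretions. In virus-associated nasopharyngeal carcinoma, essentially every tumour cell carries multiple viral genomes, whereas normal mucosa contains very few infected cells. A large difference is therefore expected at the source.

Collection is the step the colleague questions, and a friable tumour could well shed more material. However, every accepted swab has at least 100,000 β-globin copies, equivalent to about 50,000 cells. Even if the noncancer swabs all sat at that floor, a thousandfold difference from quantity alone would require about 50 million cells on a typical cancer swab, or roughly 300 micrograms of DNA. That is implausible for a mucosal swab. A difference of severalfold, perhaps tenfold as a rough generous allowance, would still leave a hundredfold excess per cell. Bleeding would mostly add uninfected leukocytes, raising β-globin much more than viral DNA.

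During elution and extraction, some material remains on the swab or is lost in purification, but cell-associated viral and human DNA are lost largely together. At amplification, inhibition could lower individual counts, yet inhibition severe enough to suppress noncancer swabs a thousandfold would also depress β-globin and generally exclude them. Neither step offers a credible route to a difference of this size. A swab that misses a small or submucosal tumour can still pass the β-globin threshold, but that would shrink the contrast.

The result would therefore show a real, large enrichment of Epstein-Barr virus DNA in the nasopharynx of seropositive people with carcinoma, most plausibly from tumour cells. Collection yield could modify the ratio but could not mainly explain it. Expressing viral copies per β-globin copy, using data already collected, should preserve most of the gap. How well the test classifies individuals would depend on the overlap between the two distributions.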